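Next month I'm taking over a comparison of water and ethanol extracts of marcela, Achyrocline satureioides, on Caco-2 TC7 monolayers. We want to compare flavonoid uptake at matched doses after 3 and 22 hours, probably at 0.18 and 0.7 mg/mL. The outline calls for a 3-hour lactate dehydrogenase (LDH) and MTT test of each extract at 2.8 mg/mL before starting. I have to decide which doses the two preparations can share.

I should run both extracts through a twofold series, 0.044–2.8 mg/mL, at both times. The ethanolic one can look untreated at the top while doses four to eight times lower leak badly at 3 hours, with MTT still high. By 22 hours, leakage begins about fourfold lower again. The outline would miss all of that. I expect little leakage from the water extract up to about 1.4 mg/mL, but it gets tested too.

I'll dilute each in its own solvent and add equal volumes to phenol red-free medium, with matching vehicles, plain medium and total lysis as controls. My measure is 100 × (treated − vehicle) / (lysis − vehicle).

Nobody has settled why the curve turns down, so I'll compare lysate plus each dilution against lysate plus vehicle. Any suppression sends me to dye exclusion. For solubility, I'll take cell-free readings at 370 nm around a 4-minute slow spin and calculate loss as 100 × (before − after) / before.

I'll read each curve from the bottom, going lower if necessary, and monitor LDH during uptake. The shared doses will be tested ones lying below the first breach of 10% on all four curves.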